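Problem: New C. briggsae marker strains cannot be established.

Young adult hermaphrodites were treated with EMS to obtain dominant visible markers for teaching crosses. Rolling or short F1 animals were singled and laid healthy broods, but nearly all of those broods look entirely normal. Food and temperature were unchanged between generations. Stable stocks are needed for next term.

Likely cause: The F1s are mosaics. EMS lesions can take several divisions to become mutations, so treating adults can alter an offspring's body while sparing its germline. Picking more F1s mostly repeats the failure.

Remedy: Hatch bleached eggs without food, feed the larvae, and apply EMS just after the first molt, at L2. Mutations can then become fixed in the parent's dividing germline. This advice is extrapolated from C. elegans, so time the molt yourself and check that a larger share of fertile candidates now gives mutant F2.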